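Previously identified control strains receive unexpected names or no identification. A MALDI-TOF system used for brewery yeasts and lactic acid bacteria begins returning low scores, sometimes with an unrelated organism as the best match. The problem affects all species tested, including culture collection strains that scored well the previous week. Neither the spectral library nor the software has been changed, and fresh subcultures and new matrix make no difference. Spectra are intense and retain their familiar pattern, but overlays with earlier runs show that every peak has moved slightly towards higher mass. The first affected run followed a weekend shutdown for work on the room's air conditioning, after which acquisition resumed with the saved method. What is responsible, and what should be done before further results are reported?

The mass calibration has drifted, most likely through the shutdown and change in room temperature. The saved method is applying an outdated calibration, so good spectra fall outside the library's matching tolerance.

Let the room temperature, vacuum and electronics stabilise, then recalibrate with a fresh preparation of the manufacturer's standard and save the result to the method in use. Confirm that calibrant peaks are within tolerance across the mass range and that yeast and bacterial controls regain their usual scores. Recheck later that day for continuing drift.

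Hold and rerun everything tested since the shutdown, correcting any reports already issued. If calibration fails or will not hold, check that the target is flat and properly seated, then ask the service engineer to examine the high voltage supplies and vacuum.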